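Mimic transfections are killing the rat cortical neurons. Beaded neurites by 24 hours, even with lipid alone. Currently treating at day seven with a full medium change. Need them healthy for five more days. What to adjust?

Stop doing the full medium change, and cut the lipid. Beading with lipid alone means the procedure is to blame, and day seven neurons tolerate fresh medium badly because they lose conditioned factors and can suffer excitotoxicity.

I'd adjust these, in order:

- Keep the conditioned medium. Remove half and hold it warm in the incubator, transfect in the remainder, then replace that with the saved medium, topped up with no more than an equal volume of fresh. Use glutamate-free Neurobasal with B-27, skip washes and never let the cells dry.
- Reduce lipid dose and exposure. For a 24-well plate, try 0.25, 0.5 and 1 µL RNAiMAX per well with 10 to 20 nM mimic. Make complexes in about 50 µL, add them dropwise and remove them after three to four hours. Don't incubate the neurons in straight Opti-MEM.
- Check culture density. Sparse neurons are fragile, so aim for roughly 100,000 to 150,000 per well and avoid the outer wells, which evaporate fastest.

One plate will separate the causes. Compare untouched cells, a full medium change alone, your current lipid dose in conditioned medium, and the lower doses. Beading after the change alone implicates medium or handling, while beading that tracks dose implicates lipid. Score at 24 hours and again at five days. Include an siRNA against an easily measured gene to confirm that the gentler conditions still deliver, since fluorescent oligos can look convincing while stuck in endosomes.

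If no dose is both effective and harmless, switch to a cholesterol-conjugated, self-delivering mimic. Lentiviral expression of the precursor is better for sustained expression in most neurons: transduce around day three or four, starting at an MOI of 1 to 5, for expression by about day seven.

A single mimic dose usually lasts five days in nondividing cells, so you shouldn't need to transfect again.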